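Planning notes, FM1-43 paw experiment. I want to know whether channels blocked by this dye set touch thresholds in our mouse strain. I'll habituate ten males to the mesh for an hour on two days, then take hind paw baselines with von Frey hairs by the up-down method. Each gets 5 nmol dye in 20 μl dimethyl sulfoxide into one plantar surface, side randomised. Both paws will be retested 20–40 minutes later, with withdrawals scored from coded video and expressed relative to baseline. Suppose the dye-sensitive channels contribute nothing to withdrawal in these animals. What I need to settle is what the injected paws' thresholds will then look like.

If the dye-sensitive channels contribute nothing, I might expect the injected paws to stay at baseline. But that requires the rest of the injection to be inert, so I need to consider what 20 µl of undiluted dimethyl sulfoxide does to a mouse paw.

The neat solvent is about 14 M, and the whole paw has a volume of only roughly 150 µl. Even spread evenly, it would exceed ten percent by volume, and under the tested skin it will initially be far higher. Such concentrations draw water from cells, disturb membranes and can impair nerve conduction, which would raise thresholds. They also irritate and injure tissue, producing swelling and tenderness that would lower thresholds. The needle and distension add to that, and I would not expect these effects to have resolved by 20–40 minutes. A shift of just one or two filaments could be as large as the effect being sought.

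Would the comparisons expose this? Neither the baseline nor the opposite paw receives solvent or a needle. A solvent effect would therefore be confined to the injected side and appear after dosing, exactly as a dye effect would.

I expect the injected paws to depart from baseline, probably with more scatter, while the opposite paws stay near it. The direction cannot be settled without a vehicle test, because numbness and irritation compete in this window. A rise would look like successful channel block even though the channels play no part, while a fall would show sensitisation capable of hiding a real block. I would give the same 5 nmol in saline, since the required 250 µM is within the dye's aqueous solubility, and compare it with identically injected vehicle animals. With no channel contribution, those two groups should match, whatever both do relative to baseline.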